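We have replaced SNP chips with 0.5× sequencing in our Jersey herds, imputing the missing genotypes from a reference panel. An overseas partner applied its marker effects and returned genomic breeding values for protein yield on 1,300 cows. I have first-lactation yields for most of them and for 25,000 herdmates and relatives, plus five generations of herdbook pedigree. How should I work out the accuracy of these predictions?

Estimate the genetic correlation between the genomic breeding value (GEBV) and yield, giving the GEBV its own residual. A sum of marker effects is fully heritable in theory, but miscalled genotypes and wrong parents add variation that the herdbook cannot explain.

1. Remove records of any cows your partner trained on.
2. Fit GEBV = mean + animal + residual with pedigree relationships. If heritability is clearly below one, inspect imputation, sample labels and parentage.
3. Use bivariate REML to fit this alongside yield = fixed effects + animal + residual, including ungenotyped cows.
4. Leave the genetic matrix unstructured. Estimate both residual variances and, since cows have both observations, their covariance. Start the GEBV residual at no less than 5% of GEBV variance.
5. Divide the genetic covariance by the product of the genetic standard deviations. Report this accuracy and GEBV heritability with standard errors.

Setting the GEBV residual to zero counts noise as genetic, which should cost about 30% of the correlation if heritability is 0.5. Omitting a positive residual covariance should inflate it. Both expectations come from theory, so run the constrained model for comparison.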